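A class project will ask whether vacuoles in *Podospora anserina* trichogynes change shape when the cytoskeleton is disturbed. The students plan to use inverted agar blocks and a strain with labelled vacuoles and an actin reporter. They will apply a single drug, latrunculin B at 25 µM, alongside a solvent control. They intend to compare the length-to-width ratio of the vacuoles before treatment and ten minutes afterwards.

**1. When is a customary drug dose a poor guide in this preparation?**

It can mislead when nocodazole is used to remove microtubules. Bundles stay visible at up to 175 µM and are mostly gone soon after 350 µM is applied, although that difference has only been judged by eye. Because laboratories differ in what they find, anyone using nocodazole should test a dose series against labelled tubulin in their own mount, with matched DMSO.

**2. Does that concern apply to the vacuole project?**

It does not, because the only drug is latrunculin B, which acts on actin. At the standard 25 µM it strips filaments from trichogynes in this mount almost at once. The high nocodazole requirement is no reason to increase it, and doing so would only invite side effects.

**3. How should the students proceed?**

They should keep their plan. They apply 25 µM, make the routine check that the actin reporter shows no filaments in each scored cell, and compare the change in vacuole shape with that in the solvent control.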